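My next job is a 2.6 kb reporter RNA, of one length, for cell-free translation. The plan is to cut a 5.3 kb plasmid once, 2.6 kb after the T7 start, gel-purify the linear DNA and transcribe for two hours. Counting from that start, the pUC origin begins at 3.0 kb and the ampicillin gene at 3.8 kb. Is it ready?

Leftover circles could give overlong RNA, but purifying the linear band deals with that. I also notice that the whole vector stays in the reaction, and sequences kept for other purposes can stop an enzyme that reads them. A pUC origin can cut short around half of T7 transcripts, probably through a chance likeness to a terminator.

That requires transcription to reach it. My template ends at 2.6 kb, 0.4 kb short of the origin. After cutting, the origin sits upstream of the promoter, and the polymerase travels away from it and runs off the end. It cannot shorten this RNA.

I'll digest, purify and transcribe as written, leaving the backbone attached.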